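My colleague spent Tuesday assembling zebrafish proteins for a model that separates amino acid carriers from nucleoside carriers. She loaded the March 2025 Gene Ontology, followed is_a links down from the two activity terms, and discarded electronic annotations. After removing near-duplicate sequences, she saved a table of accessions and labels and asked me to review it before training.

Start by adding the directly annotated term and its definition to each row, then check that the definition describes carrying the stated substrate across a membrane. Her procedure never tests this. Evidence codes concern the assignment of a protein to a term, so a mistake in that term's ancestry survives even the strictest filter.

The 2025-03-16 release contains such a mistake. GO:0004970, which covers glutamate-gated ion channels, descends from the amino acid transporter term GO:0015171. Glutamate is only the signal that opens these channels. Any zebrafish receptor correctly curated there will have received a false carrier label, and the model would be rewarded for learning it.

She should trace each ill-fitting term upward to find the bad link, exclude the whole branch below that link, and collect the proteins again. This must use direct annotations, because a propagated file may already contain the inherited error. A protein with separate, valid transport evidence stays in.

I would approve the table once a count by family shows the established carriers present and the ionotropic receptors absent.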